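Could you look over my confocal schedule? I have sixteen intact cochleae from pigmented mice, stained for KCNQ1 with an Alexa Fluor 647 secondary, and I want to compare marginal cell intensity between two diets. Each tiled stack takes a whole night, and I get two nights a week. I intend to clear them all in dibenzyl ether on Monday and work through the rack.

After one to two weeks in dibenzyl ether, the stria vascularis develops its own fluorescence at 647 and especially 790 nm. This can exceed your KCNQ1 labelling however stable the dye is, and a pinhole cannot reject light arising in the focal plane. Clear two cochleae at a time and scan them within a week. Keep the rest dark in PBS with azide at 4 °C, an untested hold worth monitoring with controls. Alternatively, clear in ethyl cinnamate, checking visibility through pigment and stability beyond a few weeks. Never rock the specimens, because the organ of Corti can rupture.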